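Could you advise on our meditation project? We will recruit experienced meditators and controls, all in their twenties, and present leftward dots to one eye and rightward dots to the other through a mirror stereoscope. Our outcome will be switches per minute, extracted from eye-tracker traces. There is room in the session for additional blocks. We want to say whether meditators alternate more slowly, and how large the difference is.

Use the spare time to calibrate your detector in both groups, with one set of blocks in which people report rivalry by key and another replaying known reversals. Include slow and fast rates for meditators and controls alike.

Then graph extracted rate against each reference, with the groups in different colours and a diagonal marking perfect agreement. At least one detector of this kind puts slow switchers above that diagonal and fast switchers below it, making people look more alike than they are. It still correlates strongly with reference counts, so a correlation would give you no warning. How large the distortion is has to be measured on your rig.

Also compare the groups' hits, false detections, blinks and lost tracking. Publish raw rates, and don't rely on a regression to repair them.

If everyone sits along the diagonal, analyse as intended. If the groups share a shallower line, with the same slope and offset, against each reference, describe any slowing as probably underestimated. If their errors differ, the slowing could be understated, exaggerated or unreal, so verify it another way before reporting it as perceptual.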